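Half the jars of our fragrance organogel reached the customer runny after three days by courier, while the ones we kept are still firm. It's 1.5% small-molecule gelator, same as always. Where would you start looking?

I'd start with shaking and knocks in transit, since many small-molecule gels break under mechanical stress and don't reset until remelted. A hot van comes a close second. Your firm retained jars make a bad batch unlikely, provided they came from the same pour.

Put two retained jars on a shaker for a few hours and drop them a few times in their packaging. Hold others at 40 and 50 °C overnight, inspect them warm, then let them cool, jostling one as it does. Compare these with customer photos. Slush with free liquid suggests mechanical damage, while gel set on a slant or in the lid means it melted.

Get a runny jar back, too, then heat it until clear and cool it as in production. If it sets, the damage was physical. If it doesn't, check its weight and seal, and whether the failures follow fill order, which would suggest unevenly distributed gelator.

For shaking, trial 2 and 2.5% gelator, less headspace and better cushioning. For heat, more gelator or less fragrance usually raises the melting point, ideally above 60 °C. If neither is enough, try a compatible polymer gellant. Send replacements insulated by next-day service, and courier yourself a trial box with a temperature logger before committing to a new formula.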